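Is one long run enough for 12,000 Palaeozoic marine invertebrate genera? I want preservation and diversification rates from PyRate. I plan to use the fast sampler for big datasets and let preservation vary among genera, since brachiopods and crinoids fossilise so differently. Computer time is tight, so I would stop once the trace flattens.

No. Gibbs sampling combined with Gamma heterogeneity (-mG) can converge falsely on data this large, leaving replicates with flat traces but very different preservation rates. How often is unknown, and one run cannot rule it out.

Leave out -mG, run ten age-randomised replicates, and compare their preservation rates in every bin before pooling. Without that option, expect Gibbs to match Metropolis-Hastings almost exactly, and confirm this on a subset. Disclose that differences among genera are ignored. If those matter, fit -mG to smaller subsets using Metropolis-Hastings.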